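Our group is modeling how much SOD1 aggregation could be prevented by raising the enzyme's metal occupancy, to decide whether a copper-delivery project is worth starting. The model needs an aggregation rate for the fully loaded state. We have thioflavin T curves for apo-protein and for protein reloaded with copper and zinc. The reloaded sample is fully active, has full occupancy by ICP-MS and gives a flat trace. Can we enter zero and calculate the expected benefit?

Compare free thiols in the reloaded, apo and as-isolated protein before fixing that parameter. The need follows from how the sample was made.

Reloading fills the metal sites, but also exposes cysteines to copper-catalyzed oxidation. Your flat trace therefore reflects binding plus any chemical damage. ICP-MS and activity can be normal either way. Since the model needs binding alone, entering zero could greatly inflate the predicted benefit.

Separating the contributions requires measuring the damage and then bypassing or undoing the loading. Label 0.5 mg/ml protein with 3 mM fresh 5 kDa maleimide-PEG in 1% SDS, pH 7, for three hours at 37 °C. On SDS-PAGE, fewer shifts than in as-isolated protein indicate lost thiols. Next, test reloaded protein where as-isolated protein aggregates, such as shaking with a Teflon bead at 37 °C in 0.1 M TCEP, pH 7. Include a restripped portion.

Use the reloaded curve only if thiols are retained and restripping brings aggregation back. Otherwise, fit the apo and as-isolated data using measured occupancies, and mark predictions for full loading as extrapolations.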